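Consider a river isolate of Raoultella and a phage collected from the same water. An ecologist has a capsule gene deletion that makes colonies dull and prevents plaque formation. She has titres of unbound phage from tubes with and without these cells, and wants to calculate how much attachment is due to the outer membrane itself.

With cells in excess, free phage declines approximately as P = P₀ exp(−kNt), where N is cell density, t is time and k is the adsorption constant. A simultaneous cell-free titre C corrects for unrelated losses, giving percent adsorbed A = 100 × (1 − P/C).

For independent routes, k = k(membrane) + k(polymer), so A = 100 × (1 − exp(−kNt)) measures only their combined effect. Crediting the membrane assumes that the polymer term is zero. Dull colonies cannot establish this, since even ΔwcaJ cells may carry long polysaccharide.

Two requirements follow. First, the polymer term must be varied and observed. Compare the parent and at least two different capsule mutants, resolving LPS-depleted hot phenol extracts from equal cell numbers on 12% SDS-PAGE with alcian blue. Second, slow binding accumulates, so hold N equal and sample the mutants at 10 and 60 minutes.

If a polymer-bearing mutant captures most phage while one lacking large polymer captures almost none, despite intact LPS and proteins, the membrane term is probably small. Support for this interpretation is correlational and inconsistent across laboratories, so test whether a capsule-specific depolymerase removes both polymer and binding.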